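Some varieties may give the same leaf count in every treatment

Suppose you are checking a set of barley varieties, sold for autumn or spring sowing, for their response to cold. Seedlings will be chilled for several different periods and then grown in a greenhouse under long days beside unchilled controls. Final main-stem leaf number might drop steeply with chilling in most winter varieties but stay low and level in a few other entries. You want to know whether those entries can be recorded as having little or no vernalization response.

Yes, read the counts in the usual way. A level leaf count is misleading in greenhouse-grown timothy clones, where most accessions keep nearly the same total even when cold almost halves the time to heading or is needed for it. Those plants have to be judged by heading. The crop here is barley, and final leaf number is a valid test of vernalization in winter cereals. A responsive plant goes on making leaves for longer when it lacks cold, so an entry that finishes with few leaves unchilled was not waiting for cold.

Carry out the standard comparison as follows.

1. Sow replicate plants of every variety for each chilling period. Include a known winter variety and a known spring variety to show the two expected patterns.

2. Stagger the sowings so that all treatments enter the warm greenhouse together. Raise the unchilled controls to reach about the same leaf stage on that date.

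3. Grow all plants under the same long days and temperature, with pots randomised across the bench, and write down those conditions.

4. Tag each main stem before tillers can be confused with it. Mark every second or third leaf as it emerges, since the oldest leaves will wither before the end.

5. Count all main-stem leaves from the first through the flag leaf, including any formed in the cold. If an unchilled winter plant has no flag leaf when the trial ends, report its count as a minimum.

6. Average the counts for each variety and treatment. Subtract the mean after the longest chilling from the unchilled mean to obtain the size of the response, and compare it with the variation among replicate plants.

For varieties whose counts fall, take the chilling period at which the decline levels off as the amount needed to complete vernalization. Record the entries with low, level counts as having little or no vernalization response.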